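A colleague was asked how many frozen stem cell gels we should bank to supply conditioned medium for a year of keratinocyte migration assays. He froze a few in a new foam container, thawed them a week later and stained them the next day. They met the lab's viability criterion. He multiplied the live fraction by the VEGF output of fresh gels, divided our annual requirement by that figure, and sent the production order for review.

The order should wait, because the calculation assumes that every surviving cell works like a fresh one. Freezing injury can leave next-day viability high while secretion drops severalfold, growth stops and deaths follow later. The bank could run out months early. The container is also untested, and products with the same 1 °C/min claim can differ by a factor of about three in cooling time.

1. Put a logging probe rated for −80 °C into a dummy vial with the production volume of freezing medium. Fill the other positions as planned and seal the lid around the lead.
2. Rehearse the entire freeze, including any refrigerator step, about four times. Take readings every one to five minutes until they level off.
3. Plot each run and divide temperature drop by time over a set interval, since cooling slows near the end. Expect about 30 minutes from −10 to −40 °C. Arrival at −80 °C inside an hour is a warning.
4. If cooling is too quick, replace the container or add insulation or thermal mass, and log it again.
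5. Standardize load, starting temperature and freezer location. Let the slowest run set the minimum wait before transfer to liquid nitrogen.
6. Freeze a pilot batch. Give thawed gels a day to recover, then measure dead fraction, cell number, spreading and VEGF at 24 and 96 hours after thawing, beside unfrozen gels from that batch.
7. Measure the gels and multiply density by volume. Contraction alone can raise density by around half.

Once viability holds, growth resumes and VEGF accumulates, divide the annual requirement by the measured output per thawed gel over the intended collection period. That output may remain below fresh levels.

The link to cooling rate is likely but rests on limited evidence, so this foam container may prove adequate. Its own curve and the pilot will decide.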